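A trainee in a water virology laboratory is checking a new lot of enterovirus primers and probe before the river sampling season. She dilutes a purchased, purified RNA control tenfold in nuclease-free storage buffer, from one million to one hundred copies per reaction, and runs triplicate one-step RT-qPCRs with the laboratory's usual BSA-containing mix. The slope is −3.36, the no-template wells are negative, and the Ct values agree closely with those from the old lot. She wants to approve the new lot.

Question 1. Does this run need any additive beyond the usual BSA?

Answer. It does not. BSA can fall short when viral RNA comes from concentrated water, because humic substances may persist through silica and PVPP cleanup. T4 gene 32 protein at 25 ng/µL can help then. Her template is purified RNA in clean buffer, so those substances are absent.

Question 2. How should she judge the new lot?

Answer. She calculates efficiency in the ordinary way, as E = 10^(−1/slope) − 1. A slope of −3.36 gives about 98%, within the customary 90–110%. She confirms that the curve is linear and the replicates agree. With clean blanks and Ct values matching the old lot, she can approve it without changing the mix.

Question 3. What does that approval cover?

Answer. It covers the primers and probe. When river extracts arrive, each will need an enterovirus RNA spike compared with the same spike in water. She should try gene 32 protein on those extracts and measure its effect herself, because the evidence is slight and laboratories disagree about its value.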